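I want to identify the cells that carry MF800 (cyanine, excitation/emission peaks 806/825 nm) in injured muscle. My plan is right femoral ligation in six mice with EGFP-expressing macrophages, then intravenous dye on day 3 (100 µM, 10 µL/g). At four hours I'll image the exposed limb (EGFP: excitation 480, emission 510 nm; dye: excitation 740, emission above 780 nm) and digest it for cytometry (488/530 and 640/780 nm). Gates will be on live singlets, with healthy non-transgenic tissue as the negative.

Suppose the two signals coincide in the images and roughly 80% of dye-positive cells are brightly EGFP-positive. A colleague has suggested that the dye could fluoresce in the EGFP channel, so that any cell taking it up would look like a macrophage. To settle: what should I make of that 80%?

If I imagine that 80% turning out wrong despite clean controls, I look first at what healthy non-transgenic tissue lacks: it has no injury and, presumably, no dye. It therefore can't reveal green signal from either source.

Could the dye supply it? A cyanine peaking at 806/825 nm absorbs weakly at 480–488 nm, and what it does absorb comes back overwhelmingly in the near infrared, some 300 nm from the EGFP window. Cyanines can degrade to shorter-wavelength products, but these would have to be abundant, green and retained enough to rival bright EGFP. That is very unlikely. Any strongly dye-positive cells among the EGFP-negative 20% would argue directly against it, as would the absence of a tight diagonal between the channels.

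Injury could also raise green autofluorescence in inflammatory cells. That might shift a dim boundary, but it is unlikely to create a distinct, bright population.

The other step I can't see is digestion, which loses myofibres and recovers cell types unequally. Dye held in damaged fibres would never enter the denominator. For that to overturn the interpretation, much of the dye would have to lie outside macrophage-rich areas, and the coincident images argue against this, although they lack single-cell resolution.

So I would take the result at face value: about 80% of the recovered live, dye-positive cells are EGFP-labelled macrophages, making them the main cellular carriers detected. This is a fraction of cells, so it doesn't give their share of the total dye. One ligated, dye-injected non-transgenic mouse would answer your colleague directly, and I expect it to show no bright green population.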